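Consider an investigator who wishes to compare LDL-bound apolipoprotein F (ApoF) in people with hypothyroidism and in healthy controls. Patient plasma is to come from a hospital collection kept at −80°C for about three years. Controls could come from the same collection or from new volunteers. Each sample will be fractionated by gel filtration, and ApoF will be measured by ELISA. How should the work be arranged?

Add the ApoF peak at about 96 kDa to the LDL peak, and choose archived controls matched for storage time and anticoagulant. The LDL peak alone is right for plasma frozen up to two months, which is the better material when both groups can supply it.

With longer storage at −80°C, ApoF fades from the LDL position and the 96 kDa peak appears. In one laboratory's experience with human plasma on tandem Superose 6 columns, the shortfall is roughly a fifth at six months and nearly complete after long storage. An LDL-only comparison with new volunteers could thus make the patients look deficient whatever their thyroid status. Since the HDL-associated pool at 470 kDa seems unchanged, LDL is the probable source of the new peak.

Begin by measuring plasma lipids. Then put the thawed plasma through a 0.45 µm filter, which leaves ApoF unaffected but can remove half the triglyceride. Apply 250–500 µL to the columns and collect 1 mL fractions. Find LDL by its cholesterol and the 96 kDa position from size standards. Measure ApoF in every fraction from ahead of LDL to past albumin.

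Split the profile at its valleys, and obtain each peak's content by summing concentration times fraction volume. Expect the three peaks to hold about 90% or more of the ApoF applied, a check on recovery that cannot prove where any peak originated. Then calculate the result.

**Estimated LDL-bound ApoF concentration = (LDL-peak ApoF + 96 kDa-peak ApoF) ÷ plasma volume applied.**

For a per-particle value, divide instead by apoB in the complete LDL peak, expressing both proteins in moles.

Among the first runs, pair one of the oldest specimens with fresh plasma in the same anticoagulant. Avoid hypertriglyceridemic donors, whose LDL may show no ApoF. Finding the extra peak only in the old specimen supports summing, whereas finding none suggests that a clearly measurable LDL peak is enough.

The sum is not shown to restore the value at collection, so present the matched comparison as one of estimated LDL-bound ApoF.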